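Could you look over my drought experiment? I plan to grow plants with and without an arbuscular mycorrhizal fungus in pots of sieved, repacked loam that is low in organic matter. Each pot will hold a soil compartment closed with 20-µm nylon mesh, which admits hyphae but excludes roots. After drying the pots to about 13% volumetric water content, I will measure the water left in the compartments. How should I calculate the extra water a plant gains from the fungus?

Most people would subtract colonized from control water contents. But this mesh impedes flow in drying loam, even with soil packed against both faces, although quartz sand at 11–12% passes water freely. Your fungus may merely restore flow that undivided soil would allow.

Dry replicate fungus-free cores, with and without mesh, at similar rates, with tensiometers 1.25 cm above and below mesh level. A larger potential difference with mesh reveals a barrier. If you find one, use your retention curve to predict compartment moisture with and without mesh, and report depletion against both.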